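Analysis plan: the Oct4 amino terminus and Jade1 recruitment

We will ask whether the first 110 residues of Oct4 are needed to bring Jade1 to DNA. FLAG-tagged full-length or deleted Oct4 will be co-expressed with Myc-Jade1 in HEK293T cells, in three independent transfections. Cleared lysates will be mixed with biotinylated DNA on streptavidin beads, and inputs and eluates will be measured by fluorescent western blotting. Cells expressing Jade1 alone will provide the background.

Binding will be interpreted only after both baits are shown to survive. N-terminally deleted Oct4 can degrade during cold incubation despite ordinary inhibitors, which would falsely make the missing residues appear necessary. All lysates and all dilution and binding buffers will therefore contain fresh MG-132 at 20 µg/mL, together with protease and phosphatase inhibitors.

Because the extent of this loss is poorly documented, a pilot will compare the proteasome inhibitor with DMSO. Survival will be the final signal divided by the initial signal in whole reactions containing beads. Unless it is near one for both baits and Jade1, we will revise the incubation time or inhibitors. Rescue will not establish proteasome involvement, since MG-132 also blocks calpains and some cathepsins.

The DNA will carry the dimer-binding MORE element, which favors Jade1 recruitment over the simple octamer. Binding will last four hours at 4 °C in 100 mM KCl, followed by three washes at that salt concentration.

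The endpoint will be bound/input Jade1 minus the Jade1-only ratio, compared at similar FLAG recovery. Full-length Oct4 can lower co-expressed Jade1, so if inputs differ greatly, we will add equal amounts of separately expressed Jade1.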